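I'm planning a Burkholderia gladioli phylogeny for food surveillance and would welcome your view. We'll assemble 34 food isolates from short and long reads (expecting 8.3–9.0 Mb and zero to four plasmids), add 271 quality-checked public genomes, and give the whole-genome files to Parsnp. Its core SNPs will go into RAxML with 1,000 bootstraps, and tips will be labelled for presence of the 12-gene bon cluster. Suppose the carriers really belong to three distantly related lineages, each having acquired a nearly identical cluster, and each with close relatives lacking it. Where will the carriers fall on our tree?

The question turns on whether the nearly identical bon sequences ever reach the matrix that RAxML analyses. Hybrid assembly should retain the cluster, along with plasmids and other mobile DNA, so all of it enters Parsnp. If those sequences were scored, they might pull unrelated carriers together.

Parsnp, however, aligns only regions shared by every included genome. Because many genomes lack bon, the cluster is left behind at this step, as are variably present plasmids and islands. It contributes no SNPs, and its presence is not coded as a character. Removing it beforehand would make essentially no difference.

Shared flanking DNA transferred with the cluster, or other recombined core segments, could survive into the alignment. To unite three distant lineages, though, these would have to outweigh ancestral differences spread over a core likely to span megabases. Flanks of roughly tens of kilobases would supply around one percent of that, enough to disturb short branches but very unlikely to override the deep structure. RAxML therefore receives mainly the signal of chromosomal ancestry, and bon returns only as a label added after inference.

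The carriers should fall in three separate parts of the tree, each group beside its own close relatives lacking the cluster, probably with strong bootstrap support. That pattern would fit independent acquisition, although the tree alone would not exclude repeated loss. Showing that the clusters are much less divergent than their hosts' core genomes would strengthen the case for transfer.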